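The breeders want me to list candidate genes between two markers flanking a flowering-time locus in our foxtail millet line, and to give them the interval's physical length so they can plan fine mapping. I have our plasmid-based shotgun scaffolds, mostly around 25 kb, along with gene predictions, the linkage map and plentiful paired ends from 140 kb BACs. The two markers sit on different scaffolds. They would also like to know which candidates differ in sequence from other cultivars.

Both the list and the length depend on getting the intervening scaffolds in order. If I simply follow BAC links between the markers, each step carries me five or six scaffolds along. The skipped ones can form separate chains, so their genes would drop off my list, and laying those chains end to end would exaggerate the distance. Plentiful ends won't rescue that. I need shorter links first.

I'll fetch an independent assembly of a closely related cultivar, even a patchy one, and check its collinearity against our map. After aligning it at an identity cutoff suited to our single-copy divergence, I'll chain the hits into unique anchors. Scaffolds that follow one another on a single piece of that draft get joined, given at least two lines of support. I'll carry over only their arrangement and rough spacing, because copying bases would erase the very differences the breeders want.

Then I'll add the BAC pairs and anchor to the map. Before reporting candidates, I'll confirm marker order across the interval and check that the whole assembly's span is near the expected genome size.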